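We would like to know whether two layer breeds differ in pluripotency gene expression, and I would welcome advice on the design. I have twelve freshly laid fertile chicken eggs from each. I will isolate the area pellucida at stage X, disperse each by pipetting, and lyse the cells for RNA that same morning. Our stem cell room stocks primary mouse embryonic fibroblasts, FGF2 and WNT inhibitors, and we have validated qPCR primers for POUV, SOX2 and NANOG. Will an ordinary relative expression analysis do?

Use the ordinary relative expression analysis, with each embryo as one biological replicate. Your cells go from egg to lysis buffer within a morning, so nothing stocked in the culture room can affect them.

The fibroblasts would matter if you were growing stem-like colonies in FGF2 and WNT inhibitors. Under those conditions, primary mouse feeders let most chicken blastoderms differentiate, and you would want inactivated STO cells instead. Your samples never touch a feeder.

Store both sets of eggs for the same time at the same temperature, and confirm the stage as you dissect. Alternate between breeds, rinse away yolk, and keep the interval before lysis short and consistent. Extract with a low-input kit, treat with DNase, and include controls without template and without reverse transcriptase.

For each embryo, average the technical replicates and calculate ΔCt as the target Ct minus the mean Ct of two stable reference genes. Compare the breeds on those values. If amplification efficiencies are close to 100%, report the fold difference as 2^(−ΔΔCt), with a confidence interval.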